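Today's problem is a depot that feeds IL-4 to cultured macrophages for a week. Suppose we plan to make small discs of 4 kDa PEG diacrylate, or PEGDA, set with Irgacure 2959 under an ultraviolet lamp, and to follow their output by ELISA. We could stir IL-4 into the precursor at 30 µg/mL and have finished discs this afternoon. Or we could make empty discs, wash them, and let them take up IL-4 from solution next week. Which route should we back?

Back the second. Stirring it in is attractive because you know how much you added, but that tells you little about what you will get out. At this concentration, in this kind of gel, expect under 2% to appear in PBS by ELISA. Radicals from the initiator probably damage the protein, and some may be tethered or trapped. And please don't rehearse with concentrated lysozyme. It can come out of a PEGDA gel completely and send you off with false confidence.

Here is the procedure to copy before you change anything. First, cure blank 100 µL gels of 10% w/v 4 kDa PEGDA, using 0.5% Irgacure 2959 and ten minutes at 365 nm. Second, wash each in 5 mL PBS for five days at 37 °C, then sterilise it. Third, soak each for 24 hours at 37 °C in 500 µL of IL-4 at 2.2 µg/mL. Fourth, move it into 2 mL of medium with 10% fetal bovine serum, and replace that medium whenever you sample. About two-thirds of the estimated uptake should emerge within your week.

Loading order is the likely reason this works better, though the washing, medium, dose and way of estimating the load differ too. You can settle that by putting a few stirred-in discs, at your working concentration, beside the soaked ones in the same medium.

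While they run, assay four tubes of IL-4 solution: untreated, light only, unlit initiator, and light with initiator. If only the last loses signal, the cure is implicated. If all read normally, tethering and trapping remain open. Also carry a dilute spike through your buffer, tubes and freezer, so that you don't blame the gel for handling losses. Finally, test the released IL-4 on cells, because antibody binding is not activity.

Build the macrophage experiment around soaked discs, and switch only if the stirred-in pilot delivers enough active protein.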